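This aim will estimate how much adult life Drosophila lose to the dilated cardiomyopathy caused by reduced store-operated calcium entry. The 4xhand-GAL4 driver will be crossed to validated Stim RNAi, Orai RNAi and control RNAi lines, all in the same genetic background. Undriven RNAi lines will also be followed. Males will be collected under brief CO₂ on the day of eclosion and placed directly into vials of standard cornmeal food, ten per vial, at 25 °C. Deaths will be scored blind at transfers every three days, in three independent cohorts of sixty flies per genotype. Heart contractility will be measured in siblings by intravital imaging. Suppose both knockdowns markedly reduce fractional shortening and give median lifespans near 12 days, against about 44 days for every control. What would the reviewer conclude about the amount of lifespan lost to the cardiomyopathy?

The difference between medians is about 32 days, far too large to come from scoring every three days, and three blinded cohorts make chance an unlikely explanation. A common background and undriven lines address insertion effects, while control RNAi addresses the burden of the driver. Agreement between Stim and Orai makes an off-target effect improbable. Reduced calcium entry in cells expressing the driver would therefore be the likely cause of early death.

Those cells are not all cardiomyocytes. The hand regulatory sequences are also active in pericardial nephrocytes and in the wing hearts, small muscular pumps needed for wing maturation just after eclosion. Both knockdowns share this distribution, so their agreement cannot locate the lethal defect. Reduced fractional shortening in siblings establishes heart disease without establishing that flies die of it. That distinction matters in an animal whose tracheae deliver oxygen independently of the circulation.

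What else could kill these males within two weeks? Impaired nephrocytes could compromise clearance of the haemolymph. Impaired wing hearts could leave flies with defective wings and unable to fly, making them more liable to stick in moist food. Brief CO₂ exposure is shared by all groups, but the same vial can be harmless to a normal fly and a trap for a disabled one. At a transfer three days later, a trapped fly would simply be counted as dead, however well blinded the scorer. Such deaths would shorten the median only in the knockdowns and be charged to the heart.

How much these routes contribute is unknown, and the heart might still explain most of the loss. The reviewer would conclude that the knockdowns cost about 32 days under these conditions, with the cardiac share undetermined. Before assigning that share, the aim should repeat the comparison with a cardiomyocyte-restricted driver that gives similar contractile impairment, and inspect vials daily so that flies trapped alive are recorded separately from other deaths.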